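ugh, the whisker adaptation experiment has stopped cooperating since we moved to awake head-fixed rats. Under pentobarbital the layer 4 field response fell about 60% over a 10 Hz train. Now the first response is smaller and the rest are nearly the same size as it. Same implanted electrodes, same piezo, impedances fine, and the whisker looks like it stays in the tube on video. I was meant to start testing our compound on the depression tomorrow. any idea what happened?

Most likely the pathway is already adapted before your train starts. Awake thalamic neurons fire spontaneously much more than under pentobarbital, keeping thalamocortical synapses partly depressed. The first response shrinks and has little further to fall. This is well described in alert rats.

I'd check these today, in order:

1. Compare absolute amplitudes. Awake responses near the old end-of-train plateau support prior adaptation.
2. Sort existing trials by state, using video and the second of field potential before each train. Still periods with large slow waves should give bigger first responses and more depression than alert or whisking periods.
3. If that is unclear, anaesthetise one rat in the same rig, protocol permitting. Light isoflurane, around 1%, allows quick recovery. If the large first response and depression return, the electrodes and piezo are fine.
4. If they don't return, or only whisking trials look flat, check the coupling. A whisker can stay in the tube yet receive a weaker deflection, so match the old distance from the face and remove any slack.

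For the compound, I'd use tomorrow as a baseline and vehicle session. Deliver trains after a couple of seconds without whisking, at least 10 seconds apart, and aim for 50 to 100 quiet trials per condition. Interleave 20 and 40 Hz with 10 Hz, since faster trains should reveal more depression. Further habituation to head fixation will increase your yield of quiet trials.

If too little depression remains and your question is simply whether the compound affects it, test under anaesthesia, where you have a 60% effect to work with, then follow up awake.

Either way, measure the initial slope, which best reflects thalamic input, and report the first response alongside the ratio. Compare drug and vehicle within matched states, because a compound that merely makes rats drowsy could restore depression and look like a synaptic effect.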